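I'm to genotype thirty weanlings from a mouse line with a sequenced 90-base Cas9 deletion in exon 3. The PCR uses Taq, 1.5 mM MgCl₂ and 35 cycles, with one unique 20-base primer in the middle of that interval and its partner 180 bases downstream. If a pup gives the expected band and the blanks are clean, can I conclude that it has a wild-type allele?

I'd be treating the mutant as incapable of giving a signal, which makes me pause. The "kinase-dead" K78I form of LKB1 still restores some functions, probably because a damaged enzyme can work a little. Likewise, a primer can sit imperfectly on a small indel and be extended at 1.5 mM MgCl₂, so that a mutant passes for wild type. With such alleles I'd test annealing temperature and magnesium on known mutants, since labs get mixed results from heat alone.

But that requires a nearly intact binding site. This deletion removes all twenty bases, with plenty to spare on either side, leaving no weakened site to prime from. I'll run the standard reaction and read a band of the right size as a wild-type allele.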